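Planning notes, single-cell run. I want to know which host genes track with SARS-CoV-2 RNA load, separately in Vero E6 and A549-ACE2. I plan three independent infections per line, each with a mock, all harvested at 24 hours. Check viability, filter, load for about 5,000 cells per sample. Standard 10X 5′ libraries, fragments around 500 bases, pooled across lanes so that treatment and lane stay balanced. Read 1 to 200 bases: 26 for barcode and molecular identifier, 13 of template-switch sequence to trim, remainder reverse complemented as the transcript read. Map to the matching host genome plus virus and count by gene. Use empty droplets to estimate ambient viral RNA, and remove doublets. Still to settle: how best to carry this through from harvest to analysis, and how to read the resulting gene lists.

The read layout deserves the first look. Removing 26 and 13 bases leaves 161 bases of sense-strand transcript, and reverse complementing gives the orientation expected of a conventional 5′ read 2. This works with the matching strand setting. Viral messages share a leader of roughly 70 bases, which could confuse assignment to individual genes, but the read extends about 90 bases into the body. Splice-aware mapping and summing all viral molecules, including junction reads, give a sound measure of load.

A larger concern is composition. At 24 hours, viral RNA can make up much of a cell's library, while host shutoff removes cellular messages. If viral RNA reaches half the total, normalising to all counts halves every otherwise unchanged host gene. Size factors should therefore come from host counts alone, and quality thresholds should not automatically discard cells with few host transcripts and high viral load.

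Ambient RNA from lysed cells could blur bystanders with weakly infected cells. However, strongly infected cells should lie orders of magnitude above that background, and empty droplets measure it, so it mainly limits the bottom of the range.

The plan can proceed as designed. Harvest infected and mock cultures together, keep suspensions cold, load promptly, and follow validated inactivation before material leaves containment. Include PhiX or diverse libraries to cover the invariant template-switch cycles. Within each line, model host counts against log viral load, accounting for host depth and cell cycle, and retain trends consistent across the three infections. Compare bystanders with mocks separately to identify responses to secreted signals. The lists describe relative expression associated with load: a positive gene may be induced, resist shutoff or mark permissive cells. Vero E6 lacks type I interferon genes and has a less complete annotation, so compare lines through detected orthologues, without treating absence from one list as a biological difference.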